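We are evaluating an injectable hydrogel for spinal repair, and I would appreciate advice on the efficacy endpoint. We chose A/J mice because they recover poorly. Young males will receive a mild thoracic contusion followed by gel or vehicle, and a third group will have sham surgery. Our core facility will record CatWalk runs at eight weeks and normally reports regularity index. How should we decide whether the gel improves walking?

Your endpoint must first separate vehicle-treated mice from shams. Regularity probably will not, because intact A/J mice already score roughly 50%, leaving even an effective gel little to restore. Print position shares this weakness.

Request girdle support as primary, meaning the percentage of analyzed time on both forepaws alone or both hindpaws alone, with four-paw support secondary. Pilot that separation first, since these are not established treatment endpoints. Then average at least three nonstop runs per mouse and compare gel with vehicle, two-sided and speed-adjusted. Benefit means movement toward sham values.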